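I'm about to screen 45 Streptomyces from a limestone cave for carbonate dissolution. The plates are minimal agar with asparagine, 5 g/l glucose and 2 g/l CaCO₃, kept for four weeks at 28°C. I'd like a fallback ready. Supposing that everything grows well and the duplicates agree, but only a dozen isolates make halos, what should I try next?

Most people would blame sluggish cultures, but good growth over four weeks would answer that.

I'd look at the fact that all your negatives would come from one well-supplied condition. What matters under strain can be invisible in comfort. Cultured neurons, for instance, seem indifferent to a lower glucose supply until glycolysis is also inhibited, when more of them die, possibly because fuel use falls below a minimum.

The pressure missing from your plates is the cave's shortage of carbon, and you could write off most of your dissolvers as inactive. On minimal medium, glucose suppresses clearing by many cave Streptomyces. Nobody knows why, and you couldn't deduce it, since on dilute nutrient agar glucose helps.

So take the sugar out before you try adding more. Respot all 45 on minimal agar with 2 g/l CaCO₃ and no added sugar, beside identical plates with 5 g/l glucose and uninoculated controls. Give them four weeks at 28°C, and report positives on each medium and on at least one. Better still, pour both sets now and save a month.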